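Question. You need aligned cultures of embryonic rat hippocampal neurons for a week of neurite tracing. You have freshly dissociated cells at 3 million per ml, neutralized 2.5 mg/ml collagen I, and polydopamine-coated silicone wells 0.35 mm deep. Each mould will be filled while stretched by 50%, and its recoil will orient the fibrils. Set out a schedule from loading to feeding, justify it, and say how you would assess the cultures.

Model answer. The mould changes shape with living cells inside a material that is turning from liquid to solid. A liquid can flow around whatever it carries, whereas a connected network bears load and probably passes it to the cells. The same movement may therefore be harmless at one moment and damaging at another.

Here the network is collagen and the load is the recoil. If the gel sets first, its fibrils buckle and few neurons survive to day 3, even though they were still rounded when compressed. The cause of death is unproven. Most stain as live at two hours, so a same-day check would approve cultures that will yield almost nothing to trace.

The mould should be released while the collagen is partly liquid. Load it ice-cold, hold for about five minutes at room temperature until short fibrils appear, and release. At that stage even 50% is tolerated, while at three minutes there are too few fibrils to align well. Only then incubate for 30 minutes at 37 °C and add medium. Assess survival on day 3 or later against an unstretched control, by live/dead staining and a metabolic assay, and measure alignment separately.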